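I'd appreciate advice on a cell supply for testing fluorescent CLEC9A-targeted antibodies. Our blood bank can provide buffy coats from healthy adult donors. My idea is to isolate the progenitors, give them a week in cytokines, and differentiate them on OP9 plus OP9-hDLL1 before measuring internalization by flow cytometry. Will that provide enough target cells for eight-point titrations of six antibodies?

Every point on an uptake curve comes from the CLEC9A-bearing descendants of a few rare blood progenitors. Their number is the progenitor input multiplied by the live expansion and by the fraction that acquires the right phenotype. Blood bank donors are not mobilized, and their progenitors fail to expand in your proposed cytokine week. Direct plating on feeders with a suitable cocktail does better.

Your strongest lever is to exchange parental OP9 for human bone marrow mesenchymal stromal cells (MSCs), keeping OP9-hDLL1. Live output goes up around ten times, and more of it carries XCR1 and CLEC9A.

Prepare IMDM containing 10% fetal calf serum and 50 μM β-mercaptoethanol. Give the MSCs 16 Gy and the OP9-hDLL1 30 Gy, combine them 3:1, and dispense 3,000 cells into each well of round-bottom 96-well plates. After 24 hours, sort in 1,000 CD34+c-KIT+ cells per well. Supplement with FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL). Refresh half the medium and its cytokines at intervals of six to seven days, and collect after two to three weeks.

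Expect around 100,000 cells per well by day 14, about 60% of them dendritic cells. Only a subset will be fully cDC1-like, so size the titrations from your own staining. Add wells to scale up, because the advantage may or may not survive a move to larger vessels.

Experience with these cultures differs from lab to lab, so begin with three buffy coats and divide each three ways. Run your proposed protocol, the MSC recipe, and the same direct recipe with 30 Gy parental OP9 replacing MSCs, always at a 3:1 feeder ratio. Give each 14 days on feeders, then calculate live and XCR1+CLEC9A+ cells per starting progenitor. Use MSCs for the antibody work if their lead is clear, and otherwise pick the easiest culture that fills your 48 conditions plus controls.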